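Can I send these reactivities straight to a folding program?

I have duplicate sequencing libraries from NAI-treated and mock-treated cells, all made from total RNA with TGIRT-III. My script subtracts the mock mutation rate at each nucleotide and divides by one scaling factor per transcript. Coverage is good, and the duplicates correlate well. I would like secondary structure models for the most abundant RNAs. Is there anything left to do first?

Yes, split the unscaled values by base. Your reagent and enzyme can leave adenine with the weakest response of the four, which surprises people who know its strong signal in stop-based SHAPE. A single scaling factor preserves that deficit, and the folding program will treat it as a reason to pair adenines. Well-correlated duplicates cannot rule this out, since both would share the bias.

Using sites covered by 1,000 or more reads in both treated and mock samples, calculate this for each duplicate:

Ratio = mean increase at A / mean increase at C, G and U.

Then recalculate it using only accessible, unpaired nucleotides in your rRNA. If it remains well under one, pairing is an unlikely explanation.

In that case, try a separate scaling factor for each base, provided paired and unpaired rRNA adenines still differ. Otherwise, mark adenines as missing data, never as zero. Accept either change only if the rRNA model gets closer to the known structure. The pattern has limited support and these fixes are untested, so let your own controls decide.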